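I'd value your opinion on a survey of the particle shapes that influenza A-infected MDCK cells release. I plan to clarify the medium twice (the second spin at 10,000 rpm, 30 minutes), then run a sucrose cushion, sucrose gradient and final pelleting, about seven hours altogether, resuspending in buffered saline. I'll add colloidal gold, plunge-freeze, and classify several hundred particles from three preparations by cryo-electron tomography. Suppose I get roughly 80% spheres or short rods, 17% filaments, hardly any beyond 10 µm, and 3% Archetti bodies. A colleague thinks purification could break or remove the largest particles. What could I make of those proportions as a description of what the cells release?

I'll start with what this kind of purification is suited to: laboratory-adapted influenza, mostly spheres about 100 nm across. It relies on virions sedimenting much more slowly than debris, banding together and surviving resuspension. I doubt that filaments many micrometres long, some carrying large bulbs, meet those conditions.

The second clarification worries me most. Depending on the rotor, 10,000 rpm is roughly 10,000 to 15,000×g. A spherical virion of about 700 S would travel around 1 to 2 cm in 30 minutes. Long filaments should move a few times faster, and large Archetti bodies or tangles faster still, enough to cross much of the tube. I would expect many to be discarded with the debris, and collecting one gradient band could select further.

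Then I think about breakage. Pelleting and resuspending a thread about 80 nm wide can snap it, and one 20 µm filament could become several shorter filaments or many rods. Both effects push the counts towards small particles, and three preparations would simply reproduce the same bias.

Would it be large enough to matter? If filaments and Archetti bodies were recovered a quarter as efficiently as small particles, an original 50:50 mixture would give exactly the 80:20 split proposed. That loss seems quite plausible here. The scarcity of filaments beyond 10 µm is also what I would expect whether or not the cells released many.

So I think your colleague is right, and I would report these proportions as describing the purified preparation. They show that these forms occur, but probably understate filament abundance, filament length and Archetti bodies by an amount the counts cannot reveal. To describe release, I would freeze medium after only a gentle spin of a few hundred ×g, compare it with the purified material, and examine the clarification pellet. Imaging infected cells grown directly on grids would also show how long filaments become before any handling.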